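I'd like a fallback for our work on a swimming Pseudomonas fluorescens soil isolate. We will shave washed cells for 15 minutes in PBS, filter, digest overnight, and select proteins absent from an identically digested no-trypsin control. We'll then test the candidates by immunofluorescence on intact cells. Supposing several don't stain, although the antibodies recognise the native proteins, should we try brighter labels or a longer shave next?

Before trying either, reconsider how the candidates were chosen. Absence from an untreated sample is being taken to mean that a protein was fixed in place until the enzyme cut it. Yet treating living material can also change how freely soluble components emerge, or how well they come through processing. Those components would pass the same selection.

This happens in Salmonella, where the soluble exported regulator FlgM can be found only after shaving, even though the control is digested overnight. The cause is unknown, and for your organism it is only a suspicion. If it applies, some candidates may offer nothing on the cell to stain. Brighter labels would be wasted, and longer shaving could add leakage.

A trypsin-only hit has not been shown to be a surface protein, so sort the candidates into anchored, secreted and cytoplasmic classes. Check whether the nonstaining ones rise and fall with ribosomal proteins and elongation factor Tu. For secreted candidates, immunoblot pellets and supernatants to follow release, remembering that cleavage may destroy the epitope. Also spike intact protein into a control before removing the cells, which should reveal any handling loss. These checks are suggestions, with no known outcome. Meanwhile, describe the trypsin-only secreted candidates as showing protease-dependent recovery, and reserve further microscopy for the anchored ones.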